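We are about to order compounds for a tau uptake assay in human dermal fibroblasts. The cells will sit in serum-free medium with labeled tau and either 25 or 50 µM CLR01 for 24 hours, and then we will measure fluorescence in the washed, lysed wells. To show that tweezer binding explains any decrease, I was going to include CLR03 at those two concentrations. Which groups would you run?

Add 5 and 15 µM groups for both compounds, and use vehicle as the reference for 25 and 50 µM CLR01. Although CLR03 lacks the binding arms, it can be the harsher molecule. In foreskin fibroblasts kept a day without serum, expect its viability curve to start dropping somewhere above 16.7 µM while that of CLR01 stays level through 50 µM. Both of your proposed control doses could therefore thin the monolayer, lower lysate fluorescence and mimic blocked uptake.

The onset is poorly defined, so 25 µM is only suspect. Before the main run, test both compounds at 5, 15, 20, 25, 35 and 50 µM with your own cells, density, medium and timing. Count nuclei as well as reading MTT, and decide beforehand that a usable dose must preserve 90% of vehicle values. Extend the pairs as far as both compounds qualify.

Keep a viability plate beside the uptake plate. The 15 µM CLR03 group cannot serve as the control for 50 µM CLR01, so if uptake falls only at unpaired doses, state that you have not tested whether binding explains it.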